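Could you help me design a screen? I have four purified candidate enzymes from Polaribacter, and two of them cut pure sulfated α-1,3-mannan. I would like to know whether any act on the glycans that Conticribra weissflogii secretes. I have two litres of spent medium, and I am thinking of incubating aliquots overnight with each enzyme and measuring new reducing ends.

Fractionate first, or you might reject a good enzyme. Activity on pure mannan can vanish in this medium and appear after enrichment, though that rests on anecdote and remains unexplained. Use anion exchange to concentrate and clean the mannan, washing at 0.5–1.2 M NaCl and collecting at 1.35–2.5 M. Desalt, and save the washes for testing other glycans. With your two mannan-cutting enzymes, check that a low mannan spike adds as much signal in the fraction as in buffer, and that diluted standards show enough sensitivity. If so, report blanks as "not detected", with a limit. Treat any unchecked or failed blank as inconclusive, and enrich and retest.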